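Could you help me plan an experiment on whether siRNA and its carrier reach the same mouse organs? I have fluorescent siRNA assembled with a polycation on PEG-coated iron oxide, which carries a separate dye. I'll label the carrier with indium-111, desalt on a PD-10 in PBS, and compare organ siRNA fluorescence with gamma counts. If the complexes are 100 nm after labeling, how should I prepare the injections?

Put the pooled fractions through a sterile 0.22 µm membrane first. Such complexes, labeled with nonradioactive indium, contain micron-sized aggregates after desalting, and these could carry both signals into lung capillaries, mimicking shared delivery. The membrane removes them with roughly 80% recovery. Then measure the filtrate's carrier fluorescence against standards of the same particles, because the workup dilutes them substantially. That reading estimates siRNA only indirectly and won't reveal selective cargo loss. Set each injection volume to the dose per kilogram times body mass, divided by the concentration you measured.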